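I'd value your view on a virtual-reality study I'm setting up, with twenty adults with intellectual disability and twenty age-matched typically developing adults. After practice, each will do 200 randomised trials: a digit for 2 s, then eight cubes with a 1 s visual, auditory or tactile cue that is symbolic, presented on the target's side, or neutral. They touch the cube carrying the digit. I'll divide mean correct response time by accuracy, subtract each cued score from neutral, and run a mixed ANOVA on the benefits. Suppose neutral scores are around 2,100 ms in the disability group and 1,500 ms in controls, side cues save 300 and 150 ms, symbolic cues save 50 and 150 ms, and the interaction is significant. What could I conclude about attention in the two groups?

If I ended up with a wrong conclusion here, my first suspect would be general slowing, since slower people often show bigger millisecond benefits without attending differently. The neutral scores differ by a factor of 1.4, so scaling the controls' 150 ms predicts 210 ms for both cues in the disability group. You have 300 and 50 ms instead. As proportions, that is about 14% and 2%, against 10% and 10%. Uniform slowing cannot produce this pattern, although it does account for some of the apparent side-cue advantage.

Next I wonder about dividing by accuracy, because forgetting the digit would inflate scores. With randomised trials, though, forgetting should affect the cue types similarly, acting mostly as another scale factor. It would have to be cue-specific to explain the contrast, which separate time and error results would reveal.

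Finally, a symbol must be understood and translated into a direction before it can guide attention. Practice makes complete misunderstanding less likely, but slower decoding could easily consume 100 ms. That limits the mechanism I can name, while leaving the difference in cue usefulness intact.

I would conclude that the groups differ in how they use spatial cues: adults with intellectual disability benefit well from cues on the target's side and relatively little from symbolic ones, whereas controls benefit equally. With supporting simple contrasts, ideally also on log scores, that fits preserved stimulus-driven orienting and less effective symbol-guided orienting. I would not claim superior reflexive attention, or a deficit in voluntary attention independent of interpreting the symbol.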